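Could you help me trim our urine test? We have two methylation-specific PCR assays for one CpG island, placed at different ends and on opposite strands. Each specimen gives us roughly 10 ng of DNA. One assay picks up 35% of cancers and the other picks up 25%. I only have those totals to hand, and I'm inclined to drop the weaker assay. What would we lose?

You could lose about ten points of sensitivity. With so little fragmented DNA, the assays sample different molecules and often detect different patients.

First calculate the either-positive rate under independence: 0.35 + 0.25 − 0.35 × 0.25, or about 51%. Then allow for shared tumor shedding by keeping about 70% of the gain over your better assay, giving 46%. Repeat this for controls, because false positives accumulate too. That discount rests on thin evidence, so compare patient-level calls in real urine before dropping anything.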